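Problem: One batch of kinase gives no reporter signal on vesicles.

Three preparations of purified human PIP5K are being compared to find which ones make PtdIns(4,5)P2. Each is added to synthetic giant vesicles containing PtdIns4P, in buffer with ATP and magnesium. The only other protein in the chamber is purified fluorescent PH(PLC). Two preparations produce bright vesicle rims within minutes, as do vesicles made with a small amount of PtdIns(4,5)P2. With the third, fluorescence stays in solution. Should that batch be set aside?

Yes, provided a repeat gives the same result. The likely cause is an inactive or overly dilute enzyme preparation.

A motionless PH(PLC) sensor is a poor reason for rejection in Arabidopsis roots, where it can miss a large rise in PtdIns(4,5)P2 after kinase induction. The explanation is unsettled, but endogenous proteins may occupy the lipid, or turnover may be too fast. Plant lines therefore need direct lipid measurements.

Your chamber contains only the kinase and the sensor as proteins. It has no cellular pool of competing binders and no enzymes to remove the product. The other batches also show that lipid made by this very reaction recruits the sensor. Read the rims as usual:

1. Thaw a fresh aliquot and match its protein concentration to a working batch.
2. Run both with the same vesicles and ATP stock, including a control without ATP.
3. Follow rim intensity above background over time at fixed imaging settings.

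If the suspect batch stays at the control level while the working batch brightens, replace it. Radiolabeling is unnecessary for this decision.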